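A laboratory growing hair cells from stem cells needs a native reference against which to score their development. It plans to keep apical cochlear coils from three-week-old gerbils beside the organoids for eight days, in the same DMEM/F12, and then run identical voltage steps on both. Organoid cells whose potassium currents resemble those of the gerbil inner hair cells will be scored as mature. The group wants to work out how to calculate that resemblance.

Begin with what sustains the reference. Its resting transducer current is

I_T = G_max × P_open × (V − E_T),

where G_max is the maximal transducer conductance, P_open is the resting open probability, and E_T is near 0 mV. At a negative membrane potential V, this current is inward and depolarising, and it helps maintain the mature set of channels.

Millimolar calcium makes P_open small, so that signal fades. The cells remain recordable for at least eight days, but fast BK current disappears by about day 5 and immature I_K1 returns, approaching 100 pA by day 8. Immature organoids could then match the reference because the reference has regressed.

It follows that P_open must be raised. Buffer free calcium to an endolymph-like 40 µM with roughly 2.2 mM HEDTA, and verify the level. Keep the coils at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum, and ampicillin. If the reasoning holds, adding 50 µM d-tubocurarine should abolish the protection.

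Next, separate the currents by their kinetics. BK opens before the delayed rectifier, so a step from −84 mV to near −25 mV gives

I_BK ≈ I(0.7–1 ms), and I_K ≈ I(160 ms) − I_BK.

The mature KCNQ4 current closes on hyperpolarisation, so at −124 mV its size is

I_K,n = |I_peak − I_steady|.

I_K1 does the opposite, activating and rectifying inwardly during negative steps from −64 mV. Fitting leak at very negative voltages would erase it. Because I_K1 can replace I_K,n with little voltage change, resting potential makes a poor score.

Finally, divide organoid BK current by that of acutely dissected cells, and report I_K1 alongside it. Calculate the same ratio for the cultured reference to show how far it has drifted. The gerbil timings rest on few recordings, and any benefit of low calcium to organoids needs its own test.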